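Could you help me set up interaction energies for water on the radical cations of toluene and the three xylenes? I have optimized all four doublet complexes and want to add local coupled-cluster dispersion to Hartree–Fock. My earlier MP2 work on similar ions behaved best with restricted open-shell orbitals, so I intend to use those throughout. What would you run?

I would use unrestricted Hartree–Fock (UHF) for the reference energy. MP2's preference does not transfer to this method, HFLD, where UHF is usually several tenths of a kcal/mol more accurate for such complexes. Only dispersion needs restricted orbitals.

Calculate counterpoise-corrected E_UHF(complex) − E_UHF(ion) − E_UHF(water), then add dispersion from quasi-restricted orbitals.

Inspect ⟨S²⟩ for every complex and ion. Consider restricted totals only if contamination is strong, taking 0.2 above 0.75 as a rough warning. The evidence is limited, so verify one complex with DLPNO-CCSD(T).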